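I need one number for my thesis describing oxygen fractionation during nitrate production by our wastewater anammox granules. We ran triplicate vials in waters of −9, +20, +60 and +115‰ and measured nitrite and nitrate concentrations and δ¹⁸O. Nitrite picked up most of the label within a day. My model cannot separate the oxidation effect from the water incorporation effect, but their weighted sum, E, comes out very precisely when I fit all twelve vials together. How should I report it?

First check whether E changes with the water. Your nitrite exchanges oxygen quickly, and labelling can magnify errors in modelling that exchange, biasing even a precise E. The joint fit would conceal this.

Refit each vial separately. Plot E = ⅔εoxidation + ⅓εwater, and every other parameter, against water δ¹⁸O. Real isotope effects cannot depend on the label, so pool only if no trend appears. If one does, refit with several fixed exchange rates shared across vials. Should it persist, report the −9‰ estimate as provisional, with the full range as model uncertainty.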